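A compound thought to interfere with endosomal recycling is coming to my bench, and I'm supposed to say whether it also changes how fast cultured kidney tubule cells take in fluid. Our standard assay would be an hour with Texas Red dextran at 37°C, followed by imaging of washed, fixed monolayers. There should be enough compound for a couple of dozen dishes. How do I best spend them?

If this compound does slow recycling, it could keep dextran inside the cells. Since my signal is entry minus exit, reduced entry might then look normal after an hour. That kind of masking is known for Latrunculin A in fly S2R+ cells, which return fluid quickly. I can't assume it for kidney cells or this compound, but checking takes only a few dishes.

I'll divide the compound and vehicle dishes between a pulse of about 1 minute and the standard hour, all with the same pretreatment. Some will get dextran on ice for background subtraction. Then I'll calculate compound over vehicle at both times.

I'll also reserve dishes for a chase. Should an early deficit fade, I'll load them for 2 hours, switch to probe-free compound or vehicle, and fix at increasing times to see whether loss slows. In that case, my entry estimate comes from the short pulse. A deficit appearing only late would send me to check retention or delayed action. If the ratios agree, I'll stay with the one-hour assay.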